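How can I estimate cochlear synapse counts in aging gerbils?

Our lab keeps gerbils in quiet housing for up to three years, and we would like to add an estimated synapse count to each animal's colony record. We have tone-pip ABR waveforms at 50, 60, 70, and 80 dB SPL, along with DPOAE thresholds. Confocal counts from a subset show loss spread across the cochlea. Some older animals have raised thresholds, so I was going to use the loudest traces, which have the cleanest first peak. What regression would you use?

A straight line is a good start, but think harder about which trace goes into it. In mice with widespread age-related loss, wave 1 amplitude at 60 dB SPL is a better predictor than either the 80 dB amplitude or the growth slope, despite differences in outer hair cell health. The cleanest peak can be less informative, possibly because loud tones draw in regions far from where you counted. That evidence does not establish the best level for gerbils, so treat 60 as your first candidate and derive your own coefficients.

Verify that your oldest animals have a measurable peak there. Then fit synapses per inner hair cell = b0 + b1 × amplitude for each of 60, 70, and 80, matching tone frequency to cochlear place. You can add DPOAE threshold, although in mice it contributes little.

Estimate root-mean-square error with repeated ten-fold cross-validation grouped by gerbil, letting only the training animals determine the level. Use the equation only if it outperforms intercept-only and DPOAE-only fits, and plot residuals against threshold to see whether it fails in poorer ears.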